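Can a treatment erase the evidence of its own effect? Fly feeding is scored by dye in the gut, but papaverine makes the blue dye indigo carmine less visible, for unknown reasons. Flies that ate blue papaverine food can therefore seem to have avoided it.

Similarly, split-luciferase sensors glow when cells make a polymer that signals DNA damage. High peroxide doses induce the polymer yet suppress the glow, possibly through oxidation. The shared pattern is that the agent being tested weakens the readout.

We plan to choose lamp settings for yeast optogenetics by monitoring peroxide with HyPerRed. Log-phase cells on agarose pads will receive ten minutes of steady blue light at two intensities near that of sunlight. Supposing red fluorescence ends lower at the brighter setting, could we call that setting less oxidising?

Here too, the indicator is exposed to the agent, so lost signal needn't mean less activity.

| | Agent | Weakened readout | False conclusion |
|---|---|---|---|
| Flies | Papaverine | Gut colour | Food avoided |
| Cells | Peroxide | Glow | No polymer |
| Yeast | Blue light | Red fluorescence | Brighter is gentler |

That conclusion would be unsupported. Blue light is known to bleach HyPerRed, enough to overwhelm its brightening by peroxide. After a plateau of around two minutes, fluorescence drops, most quickly under the brighter lamp, although that lamp generates more peroxide.

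Record the peroxide-insensitive C199S variant under both settings. Express all cells relative to their pre-light brightness, then divide sensor by mean C199S for each setting and time. The less oxidising setting is the one with the lower corrected ratio.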